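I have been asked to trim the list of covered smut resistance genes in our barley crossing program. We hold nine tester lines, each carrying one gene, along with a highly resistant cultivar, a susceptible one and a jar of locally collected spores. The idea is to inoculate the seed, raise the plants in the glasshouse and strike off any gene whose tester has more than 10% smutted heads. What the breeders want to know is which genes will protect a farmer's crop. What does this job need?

Above all, I need to sow the same testers outdoors and see whether each gets the same verdict in both places before I strike anything off. The glasshouse will tell me which genes fail in the glasshouse, and the breeders are asking about fields.

Wheat common bunt is what gives me pause. There, several genes that meet a 10% limit outdoors exceed it against the very same spores after long cold vernalization and greenhouse growth. Barley smut under our conditions may behave quite differently, but one season of plots is a small price against losing a useful gene.

Could my two check cultivars spare me the work? No. In bunt, the highly resistant cultivars stay resistant and the susceptible ones become heavily diseased even while those genes are being misjudged. A good correlation between indoor and outdoor scores would not settle it either, since lines can keep much the same order and still land on opposite sides of a limit.

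So I will mix one batch of spores, treat all the seed alike and divide each lot between the glasshouse and a local field. Outdoors I will use two randomized blocks at our normal sowing date, with a similar number of plants per line indoors. The susceptible cultivar goes in both places to show that infection took. I will count smutted heads by one rule and write pass or fail twice beside every gene.

If the verdicts match, I can go on screening those genes under glass, and any that fail twice can go. If a gene fails only indoors, my inclination is to trust the plots for now, repeat them for a second season and use that gene only alongside other effective ones, since a pass here may not carry to other farms or years. The glasshouse can still give me a rough ranking meanwhile.

I will book the field space today and leave all nine genes on the list until harvest.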